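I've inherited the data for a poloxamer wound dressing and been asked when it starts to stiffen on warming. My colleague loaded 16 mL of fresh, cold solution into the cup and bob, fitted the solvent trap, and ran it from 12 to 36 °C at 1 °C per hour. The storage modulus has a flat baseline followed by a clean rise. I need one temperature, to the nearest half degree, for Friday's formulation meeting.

Could the temperature axis mislead me? In a big cup heated at degrees per minute, a trailing sensor could make the rise appear too early. This run gained one degree per hour, however. Even a three-minute mismatch between sensor and liquid would amount to just 0.05 °C. Experience with such offsets varies by lab, so that multiplication is worth doing for any setup, and here it settles the matter.

I'll intersect the baseline with the tangent to the rise and report that temperature as the stiffening onset, without corrections or additional ramps.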